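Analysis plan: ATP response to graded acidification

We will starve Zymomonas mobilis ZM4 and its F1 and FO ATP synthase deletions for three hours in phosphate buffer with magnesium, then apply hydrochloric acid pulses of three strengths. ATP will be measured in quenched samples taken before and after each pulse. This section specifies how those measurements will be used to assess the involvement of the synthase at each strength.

Every starved strain will receive a parallel 5 mM glucose pulse, and neither deletion will be subtracted as background. In starved ZM4, losing F1 eliminates the acid response but also weakens the fold response to glucose, a synthase-independent ATP source, so its flat trace cannot be assumed to represent background. Losing FO leaves both responses, the acid one reduced and unexplained. We will tabulate absolute ATP per biomass before and after glucose, flagging any mutant with a smaller gain and lower endpoint than wild type. Acid responses absent without F1 will be reported as consistent with synthase activity.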